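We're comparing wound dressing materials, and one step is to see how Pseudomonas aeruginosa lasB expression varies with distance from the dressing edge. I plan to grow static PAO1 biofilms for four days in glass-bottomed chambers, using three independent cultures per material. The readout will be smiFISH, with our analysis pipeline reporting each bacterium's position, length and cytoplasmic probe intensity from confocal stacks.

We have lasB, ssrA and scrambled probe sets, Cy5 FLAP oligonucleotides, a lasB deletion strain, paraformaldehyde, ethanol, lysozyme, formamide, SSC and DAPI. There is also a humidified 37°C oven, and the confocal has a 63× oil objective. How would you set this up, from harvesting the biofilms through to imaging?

Distance from the dressing only survives if the cells stay put, so harvesting should mean fixing in the chamber. A four-day static biofilm is loosely attached, and draining it live risks moving it by millimetres. Bacterial transcripts also typically turn over in minutes, about as long as a few rinses take.

Probe diffusion worries me less, since short oligonucleotides should cross tens of micrometres well within an overnight incubation. Uneven permeabilization or low RNA content near an antimicrobial dressing could, however, mimic lasB repression. Your ssrA probes can reveal gross differences of that kind, though they need separate chambers because everything reads in Cy5. Axial resolution will be around 0.8 µm, close to a cell's width, so packed neighbours will share some signal, but that is unlikely to distort gradients spanning tens of micrometres.

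I would add concentrated paraformaldehyde gently to the undrained chambers to reach 4%, leaving the dressing in place and marking its edge underneath. Fix for thirty minutes, rinse and hold in 70% ethanol for at least an hour, making every exchange slowly from one corner without uncovering the biofilm. Rehydrate, treat with about 1 mg/mL lysozyme for ten minutes and equilibrate in 2× SSC with 15% formamide. Anneal each probe set to a slight excess of Cy5 FLAP, then hybridize at roughly 50 nM in that buffer overnight in the humidified 37°C oven. Wash twice for thirty minutes in the same buffer at 37°C, stain with DAPI and image in 2× SSC. Tile 63× stacks outward from the edge with 0.3 µm steps and fixed lasB settings, segmenting on DAPI and setting background from the scrambled probes and deletion strain. For each culture and material, image a sister ssrA chamber at matching distances and depths, and read a lasB gradient as specific only where it departs from that profile.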